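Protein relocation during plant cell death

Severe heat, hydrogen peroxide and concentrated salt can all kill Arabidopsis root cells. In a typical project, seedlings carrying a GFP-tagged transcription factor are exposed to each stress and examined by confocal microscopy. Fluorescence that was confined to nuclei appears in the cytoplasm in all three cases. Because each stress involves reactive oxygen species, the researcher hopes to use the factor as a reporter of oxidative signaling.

Three similar pictures may have different causes. One lethal stress can move a protein selectively while another lets many nuclear proteins escape. Even suppression by an antioxidant is ambiguous, because keeping cells alive may also prevent general leakage. The essential control is a second nuclear protein observed under every stress.

First, select a soluble protein of similar size and resting location, counting the tag in its size. A paralog is best unless it shares the suspected regulation, in which case use an unrelated protein. Histones and lamina proteins are unsuitable because damaged nuclei can retain them.

Second, image both proteins under heat, peroxide and salt, matching the labeling method, root zone and schedule. Include times before cells rupture. Retention of the comparator in peroxide says nothing about its behavior in heat.

Third, subtract background and calculate C/(C+N) from integrated cytoplasmic and nuclear fluorescence. Judge each change against the spread among untreated seedlings, and confirm it by fractionating the endogenous proteins.

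Fourth, give each stress its own verdict. Movement of the factor alone is selective relative to the comparator. Movement of both is not specific to the factor. Wherever the comparator is missing, specificity remains untested.

Fifth, investigate pathways for the selective cases. Apply the components of any combined treatment separately, then use inhibitors and signaling mutants to test the candidate pathway.

Sixth, examine function independently. Measure death under each stress in plants depleted of the factor, and attempt rescue with a version confined to the cytoplasm. A protein that escapes nonspecifically may still influence death.

Support for this approach comes largely from representative mammalian images, with one comparator and differing cell types. It does not establish how much nonspecific release to expect in roots, or its cause. Before describing nuclei as leaky, test them directly with an inert nuclear reporter.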